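A hasty reader, seeing mild division defects in yeast lacking the anchoring protein Pxl1, would call that protein unimportant. But if the cells carry a fluorescent tag on the wall-building enzyme Bgs1, the tag partly corrects the defect. A reporter can thus shrink the very contrast that it was added to reveal.

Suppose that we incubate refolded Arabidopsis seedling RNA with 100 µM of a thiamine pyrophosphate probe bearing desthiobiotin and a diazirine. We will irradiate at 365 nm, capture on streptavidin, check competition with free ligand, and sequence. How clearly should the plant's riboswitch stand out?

This probe also wears its reporter while working, and such additions can change what a molecule interacts with. Riboswitch versus other RNA corresponds to mutant versus normal yeast. In bacterial RNA, this contrast shrinks because background rises, probably through weak tag or linker contacts that become crosslinked. Suspect the same in plant RNA, where a faint signal could be misread as poor binding.

Preinstalled desthiobiotin can hide a target in sequencing even after successful competition. The yeast tag can simply be omitted, but ours is needed for capture, so delay it.

1. Crosslink using a compact alkyne probe.
2. Precipitate and click on desthiobiotin azide, accepting a loss of about half.
3. Measure the riboswitch and two unrelated transcripts by RT-qPCR with both designs. Higher unrelated recovery with pretagging would support the suspicion.
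4. Sequence the alkyne samples in triplicate against a matched ligand-free probe.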